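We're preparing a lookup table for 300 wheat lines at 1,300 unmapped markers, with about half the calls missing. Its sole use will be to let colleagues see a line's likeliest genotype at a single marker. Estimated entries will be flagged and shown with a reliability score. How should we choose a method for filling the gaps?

People might fear that guesses will pass for observations, but your flags prevent that.

With data this sparse, I'd also ask whether the entries will be used singly or added together. Estimates that are poor individually can be useful in combination, probably through the build-up of weak signals. That matters in genomic prediction, where an imputer with almost no masked-call R² may still beat marker means, and should be judged by cross-validated trait accuracy.

Your candidate methods may well differ in that way too, but it can't change which one suits a table consulted one cell at a time. Genotype recovery is exactly what your readers need. Hide a random sample of known calls, run each method on the same masked data, and take the one that recovers them best. Report its R² for each marker, so colleagues can see which estimates are unreliable.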